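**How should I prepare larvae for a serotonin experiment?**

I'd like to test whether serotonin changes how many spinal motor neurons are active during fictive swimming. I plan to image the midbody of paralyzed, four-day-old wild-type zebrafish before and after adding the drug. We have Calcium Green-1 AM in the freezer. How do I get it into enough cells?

**Best answer:** Take off only the skin. Digging through muscle to the nerves is fiddly, and most nearby motor neurons load without it. The proxy dye Rhod-2 labels around 85%, with about 5% of labeled cells off target, though your dye's percentages may differ.

Dissolve 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO, then dilute 1:50. Anesthetize, skin the midbody bilaterally, soak for an hour, and wash well with zebrafish Ringer's. Load your larvae this way, and clear the anesthetic before taking your pre-serotonin baseline.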